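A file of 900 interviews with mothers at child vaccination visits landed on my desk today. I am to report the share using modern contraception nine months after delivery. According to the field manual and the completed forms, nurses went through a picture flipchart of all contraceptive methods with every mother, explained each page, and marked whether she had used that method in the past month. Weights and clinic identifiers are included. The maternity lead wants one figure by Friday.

Could I be missing users? I would worry if mothers had simply been asked what they used. Naming each method can then reveal considerable modern use, even doubling implant and injectable reports in places. That gain can match the traditional gain when all methods count, and it generally exceeds it when only the most effective counts. Findings elsewhere are mixed, so with such data I would check by piloting prompts.

But these nurses already asked every mother about every page. No method had to be volunteered, so I have no such gap to repair, and the standard calculation stands.

I will treat withdrawal and periodic abstinence as traditional and everything else, including lactational amenorrhea, as modern. I will flag each mother with at least one modern method, sum those mothers' weights and divide by the total weight. The confidence interval will allow for clustering by clinic. Friday's figure will go out without a correction, labeled as self-reported past-month use among mothers attending vaccination visits.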